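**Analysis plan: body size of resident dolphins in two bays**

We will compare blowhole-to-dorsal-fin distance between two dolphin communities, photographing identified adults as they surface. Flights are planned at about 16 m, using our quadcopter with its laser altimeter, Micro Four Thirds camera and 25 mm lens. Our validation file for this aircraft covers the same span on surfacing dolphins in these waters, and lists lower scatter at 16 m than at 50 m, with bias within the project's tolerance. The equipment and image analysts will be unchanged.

The precision of laser-scaled measurements depends on flight height, and the better height depends on what is being measured. For total lengths of straight, stationary dolphins, this camera and lens perform better at 40–50 m than at 16 m. For the blowhole-to-fin span of a surfacing animal, climbing helps some systems and harms others, and it can reduce the number of usable frames. The choice therefore requires repeatability information from surfacing animals, together with a check on bias. Our validation supplies both for this aircraft, and it supports the planned height.

We will retain frames showing both landmarks clearly, apply the lens calibration and obtain vertical height from the screened laser log. Each span will be calculated as its pixel count multiplied by pixel pitch and height, divided by focal length. Repeated passes will provide a mean and a measurement variance for each dolphin, and the bays will be compared with the individual as the unit of analysis.

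Surveys in both bays will be flown at about 16 m.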